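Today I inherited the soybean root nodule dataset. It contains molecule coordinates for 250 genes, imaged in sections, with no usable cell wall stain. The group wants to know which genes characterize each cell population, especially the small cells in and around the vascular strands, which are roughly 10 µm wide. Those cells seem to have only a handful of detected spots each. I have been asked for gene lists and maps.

My instinct is to use one grid square per small cell, but a handful of spots cannot show which genes travel together. Independent component analysis might just hand me individual genes. Since it can disentangle overlapping populations, I can afford mixed squares with more counts.

I'll begin at 40 µm. That is only a guess for plants, so I'll also try 10, 20, 30, 60 and 90. Each time, I'll drop squares below five transcripts, apply sctransform to all genes, and ask FastICA for about 100 components. I'll flip them to make their most extreme weights positive and keep those with kurtosis over 3.

The deciding number is how many genes sit at least three standard deviations from a component's mean loading. I'll chart the share of components with one such gene, and with up to three, at every width. I want to stay comfortably coarser than where those shares shoot up, with the strands still distinguishable. If the vascular component has several sensible markers and follows the strands, I can hand over its list.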